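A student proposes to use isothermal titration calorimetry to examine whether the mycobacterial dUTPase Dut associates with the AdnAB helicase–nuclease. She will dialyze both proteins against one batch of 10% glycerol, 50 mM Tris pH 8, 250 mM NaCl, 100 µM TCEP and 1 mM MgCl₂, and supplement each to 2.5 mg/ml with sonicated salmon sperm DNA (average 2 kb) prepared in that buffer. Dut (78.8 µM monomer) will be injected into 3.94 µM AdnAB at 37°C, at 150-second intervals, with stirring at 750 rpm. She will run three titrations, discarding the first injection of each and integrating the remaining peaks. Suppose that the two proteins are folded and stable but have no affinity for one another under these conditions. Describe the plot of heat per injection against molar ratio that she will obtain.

The plot will be essentially flat, with small, similar heats at every molar ratio and no saturation transition in any of the three runs. These heats come from diluting Dut and from the injection itself, so they need not be zero.

Could the injected DNA bind AdnAB and imitate an interaction? That would require injections to change the DNA available, but both solutions contain 2.5 mg/ml, and AdnAB has already equilibrated with it. Total DNA stays constant, and the slight dilution of AdnAB at each injection causes only minor re-equilibration. The shared dialysis buffer likewise minimizes mixing heats from glycerol, salt and pH. Subtracting the constant background will leave points scattered around zero.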